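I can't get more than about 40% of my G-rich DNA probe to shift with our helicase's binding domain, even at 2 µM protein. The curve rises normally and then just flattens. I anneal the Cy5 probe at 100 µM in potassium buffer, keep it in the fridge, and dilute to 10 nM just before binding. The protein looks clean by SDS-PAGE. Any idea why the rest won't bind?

My best bet is that much of your probe is trapped in a form the domain can't bind. Annealing at 100 µM in potassium favours multimeric quadruplexes, which can persist long after dilution. Partly inactive protein would generally move the midpoint rather than lower the plateau.

In order of likelihood, I'd consider these causes:

1. The probe has multimerised. Dilute it to 0.1 to 1 µM in potassium-free buffer, heat at 95 °C for five minutes, add KCl to 100 mM while hot, then cool and use it that day.
2. Some fluorescence comes from free dye or truncated probe. Check on a denaturing gel and purify if needed.
3. The complex dissociates during the run, usually leaving a smear. Run a shorter gel at 4 °C with 10 mM KCl in the gel and buffer, or measure binding by fluorescence anisotropy.

The quickest test is to run old and freshly annealed probe side by side on a native gel, with and without 2 µM protein. Loss of slow bands and a bigger shift would point to multimers.

If clean monomer still plateaus, you may have a mixture of folds, and some domains, such as that of DHX36, strongly prefer parallel ones. Compare snap and slow cooling by CD and binding, and keep whichever works better.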